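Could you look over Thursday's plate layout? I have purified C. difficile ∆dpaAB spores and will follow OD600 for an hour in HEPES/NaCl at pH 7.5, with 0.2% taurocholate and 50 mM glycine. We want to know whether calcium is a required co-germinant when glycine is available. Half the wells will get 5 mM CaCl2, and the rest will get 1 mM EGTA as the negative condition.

Leave EGTA out of those negative wells and use untreated buffer with no added calcium. Germination appears to need low-micromolar calcium, probably as a cofactor, so chelation would make the millimolar signal look essential. If these untreated wells germinate, that signal is dispensable.

Test depletion separately with 0–50 µM EGTA, sampling closely at 2–10 µM. At the lowest dose that largely blocks germination, compare no addition, EGTA, equimolar CaCl2, and both. Even partial rescue supports a trace requirement, provided that the matched calcium does not stimulate on its own.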